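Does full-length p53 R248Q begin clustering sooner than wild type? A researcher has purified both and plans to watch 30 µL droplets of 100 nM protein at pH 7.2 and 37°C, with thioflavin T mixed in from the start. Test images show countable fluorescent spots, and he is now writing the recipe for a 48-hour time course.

A spot must both form and be seen, so at dye concentration d,

count = formed(d) × visible fraction(d).

Excess dye can raise visibility while reducing formation: 10 µM inhibits dilute p53, whereas 1 µM reveals particles without significant disturbance. To isolate formation, hold visibility constant. Grow droplets at 0, 0.5, 1, 5 and 10 µM, then top all up to 10 µM just before counting. Visibility cancels, leaving

count(d)/count(0) = formed(d)/formed(0).

Choose the smallest d that permits live imaging, keeps this ratio near one and preserves particle areas and intensities. Expect about 1 µM.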